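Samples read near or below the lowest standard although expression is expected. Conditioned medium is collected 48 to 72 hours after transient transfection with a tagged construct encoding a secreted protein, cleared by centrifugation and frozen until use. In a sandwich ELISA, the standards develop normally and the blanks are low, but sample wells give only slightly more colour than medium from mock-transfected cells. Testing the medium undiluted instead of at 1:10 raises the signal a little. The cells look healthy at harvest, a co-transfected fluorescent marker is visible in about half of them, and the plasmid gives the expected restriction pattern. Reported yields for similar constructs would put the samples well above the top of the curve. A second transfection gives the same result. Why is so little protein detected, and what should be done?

Most likely little protein is reaching the medium, through a construct fault or poor secretion, though the ELISA may also be missing it. An anti-tag western of medium and lysate, with mock and positive controls, separates these possibilities.

If both are negative, sequence the whole plasmid, since digests miss frameshifts and faulty start codons. If protein is only in the lysate, check the signal peptide, move the tag or try expression at 32 °C.

If the medium has a strong band, retest at 1:100 to 1:10,000 to exclude a hook effect, although the higher undiluted signal argues against it. Then check that the antibodies recognise your species and fragment, and spike standard into mock medium to test interference. If recognition is the problem, move the tag or change the pair.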